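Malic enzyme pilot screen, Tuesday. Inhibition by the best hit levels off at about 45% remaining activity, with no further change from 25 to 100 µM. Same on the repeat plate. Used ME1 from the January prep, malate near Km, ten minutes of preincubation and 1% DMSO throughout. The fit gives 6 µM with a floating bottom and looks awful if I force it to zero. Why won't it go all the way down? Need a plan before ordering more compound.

My best bet is that the compound stops dissolving at around 10 to 25 µM, so adding more changes nothing. Real partial inhibition is next, followed by a background signal. I'd check these with your remaining material:

1. Test solubility first. Prepare 10, 25 and 100 µM in assay buffer with 1% DMSO, incubate as usual, and spin at about 16,000 g for 20 minutes. Measure the supernatants by HPLC or UV. If the dissolved concentration levels off where inhibition does, you have your explanation. Try 2 to 5% DMSO with matched controls if ME1 tolerates it.

2. Repeat the curve with and without 0.01% Triton X-100. Losing inhibition with detergent suggests aggregation, which would make me drop the hit.

3. On that plate, include no-enzyme and no-malate wells across the dilution series, and subtract any background rate. Also read a fixed amount of NADPH with compound to reveal optical interference. If you use coupled detection, confirm directly at 340 nm, using initial slopes.

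4. If it is soluble and the controls are clean, test for partial inhibition, where enzyme with compound bound still turns over. Run curves at about 0.2, 1 and 5 times the malate Km, then vary NADP+. A plateau that shifts would fit an allosteric effect on substrate affinity. Compare 10 and 60 minutes of preincubation as well, although slow binding alone rarely gives a flat plateau.

5. If it remains unexplained, try another ME1 prep, or check that a known inhibitor takes this one to baseline, to exclude a resistant activity.

Keep the bottom floating and report a relative IC50 of 6 µM with 55% maximal inhibition, remembering that this midpoint is unreliable if solubility sets the plateau.

If the hit passes the first three checks, order a few milligrams of fresh powder and confirm its identity, purity and activity. If solubility is the limit, spend the money on more soluble analogues.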